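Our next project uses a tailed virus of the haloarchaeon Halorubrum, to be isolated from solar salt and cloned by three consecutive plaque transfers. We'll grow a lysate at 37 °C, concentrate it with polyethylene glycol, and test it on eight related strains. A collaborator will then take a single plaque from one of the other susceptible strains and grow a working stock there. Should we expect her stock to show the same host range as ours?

Your plan passes material through a new selective step while assuming that it has only one component. If it does, the same thing should generally come out. If it has two, selection may keep either, and the descendants can differ sharply from the starting sample without anything having mutated.

The new host is that selective step. With one virus, expect broadly the same range, although host modification of its DNA or selection of variants can shift it. With two, your lysate would show their combined range, while hers might show only one member's share. You could easily mistake that narrowing for adaptation. I'm extrapolating from bacteriophages, so I can't give odds for your system.

Among phages, two unrelated types can persist through three plaque transfers, for reasons that remain uncertain. Regard your eight-strain profile as a property of the lysate until you have independent evidence. Before shipping it, make a de novo assembly and examine every well-covered contig, including any mixed positions. Have many intact particles measured by electron microscopy. Two genomes with two distinct tail classes can be tentatively paired through their tape measure genes, whose length ratio should approximate that of the tails. Then use genome-specific PCR on plaques from each host, and on her stock, with uninfected cells as controls. That should show whether you are both studying the same virus.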